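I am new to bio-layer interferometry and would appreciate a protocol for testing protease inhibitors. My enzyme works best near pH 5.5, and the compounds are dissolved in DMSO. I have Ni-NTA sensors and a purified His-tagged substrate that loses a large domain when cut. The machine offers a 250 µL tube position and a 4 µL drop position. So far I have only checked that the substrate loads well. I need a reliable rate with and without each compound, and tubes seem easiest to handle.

Do the first wash in a tube, but do the final wash and the reaction in drops. At pH 5.5 the tag binds nickel weakly, and a tube allows a few percent of the substrate to drain away per minute. Even a fully inhibited enzyme would seem active. In a drop that net loss practically disappears, probably because tagged protein rebinds, while untagged cleavage products still escape.

Use one reaction buffer throughout, and shake at 2200 rpm.

1. Collect a baseline for 30 seconds in a 250 µL tube.
2. Saturate the sensor in a 4 µL drop of substrate, starting with 14 µM for 60 seconds.
3. Remove the excess in a 250 µL tube for 60 seconds. Move on even though the signal is still sinking.
4. Wash for 30 seconds in a new 4 µL drop containing the same DMSO concentration as the reaction. Expect a brief shift followed by a level line.
5. Replace it with 4 µL of protease, with or without compound.
6. Fit about 2 to 10 seconds, adjusting to stay linear. Calculate −Δsignal/Δtime in nm/s and subtract any drop blank rate. Do not use the drift from step 3 as a correction.

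Pick an enzyme concentration in the range where rate scales with it, keep loading equal, and divide each inhibited rate by the solvent-only rate. Leave out blocking proteins the enzyme might digest. The trace will not return to zero because the tagged stub remains. Km and kcat need a different assay.

Support for the stable drop baseline comes from short runs with one substrate family in high salt. Check that buffer alone and fully inhibited enzyme stay nearly flat for your whole measurement, and limit drops to about five minutes. If those controls still fall, as they may with chelators or lower pH, switch capture chemistry.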